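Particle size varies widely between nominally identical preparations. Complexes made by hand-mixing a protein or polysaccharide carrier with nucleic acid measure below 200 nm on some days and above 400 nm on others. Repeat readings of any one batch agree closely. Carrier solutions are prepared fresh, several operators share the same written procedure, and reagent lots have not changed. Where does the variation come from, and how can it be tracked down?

Mixing is the likeliest source. These complexes form faster than hands can blend the solutions, so addition speed, order and vortexing set their size. Next come differences in the fresh carrier (dissolution, temperature, pH), then the wait before measuring.

- Have two operators each make three batches from shared solutions, measuring at 20 minutes. Large scatter implicates mixing, so fix the order, volumes and vortex speed, or use a syringe pump and T-junction.
- If those agree, have one person mix from everyone's separately prepared carriers. Differences mean you need to specify dissolution time, temperature and final pH. If the carrier is type A gelatin, using it still hot can give larger, less uniform particles, so check whether bringing both solutions to 37 °C removes the scatter.
- Measure one batch at 10, 30 and 60 minutes. If it grows, lower the salt and standardise the wait.

If scatter persists, move the carrier ratio further from charge neutrality, where small pipetting errors cause aggregation.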